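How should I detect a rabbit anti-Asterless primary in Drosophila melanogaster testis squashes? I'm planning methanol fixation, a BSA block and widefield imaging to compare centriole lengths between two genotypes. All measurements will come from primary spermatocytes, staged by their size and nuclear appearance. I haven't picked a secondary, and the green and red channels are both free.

Best answer: Indirect staining of a very small structure depends on the secondary having no attraction of its own to that spot, because any such binding would be measured as part of the object. Fly testis preparations do contain an example: most goat and donkey IgG secondaries label the centriolar region of mature sperm without a primary, for unknown reasons.

To distort your lengths, though, that binding would have to occur in the cells you measure. You are measuring spermatocytes, whose centrioles are unlabeled by these secondaries where this has been checked.

Use an ordinary goat or donkey anti-rabbit IgG in either channel, at the supplier's recommended dilution. Keep your routine controls, and stain and image both genotypes alike.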